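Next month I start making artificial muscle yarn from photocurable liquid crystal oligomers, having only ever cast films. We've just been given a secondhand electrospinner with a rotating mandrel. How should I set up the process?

Set it up to spin an aligned ribbon under UV, then stretch, twist and fully cure that ribbon into yarn. The big changes from films are that soft fibers merge unless they gel quickly, and oxygen inhibits cure through their whole thickness.

Have the grounding, door interlock and extraction checked first, add UV shielding, and learn the machine with plain PEO. Then try these starting conditions.

- Use 20 to 30 wt% oligomer in 3:1 chloroform/DMF. Short oligomers usually spray, so add high molecular weight PEO at about 5% of solids.
- For acrylates in air at 365 nm, use about 2% thioxanthone and 4% amine synergist on solids, rising toward 8% and 12% if they gel slowly. A multifunctional thiol helps if they stay tacky.
- Spin at 0.5 mL/h, 12 to 18 kV and 15 cm, ideally below 40% humidity.
- Cover the mandrel with nonstick foil and aim for a surface speed of 5 to 10 m/s, within its rating.
- Light the landing zone, shade the needle, and keep the collector within the uncured mixture's nematic range. Cure only enough to make the ribbon peelable.
- For soft acrylates in air, warm the mandrel surface to about 50 °C with an infrared lamp, if that range allows. This can keep fibers more distinct and better aligned, probably because they gel sooner. The benefit depends on the formulation, so check against an unheated run, washing a scrap of each in dichloromethane first.

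Cut strips 5 to 10 mm wide along the fibers, stretch them about 50%, and add a few turns per centimeter with a small motor. Finish curing under tension in a nitrogen-filled bag to lock in alignment and twist. Test by hanging a small weight and cycling through the transition, using one of your films as a benchmark.

Catch fibers on a slide at the start of each run. Beads call for more solids or carrier, while fused junctions call for more light or less flow. Aligned fibers brighten at 45° between crossed polarizers. If they won't stay separate, branch the oligomer with a little tetrathiol, since linear extension dilutes the reactive ends, or use a coaxial needle with a washable sheath.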